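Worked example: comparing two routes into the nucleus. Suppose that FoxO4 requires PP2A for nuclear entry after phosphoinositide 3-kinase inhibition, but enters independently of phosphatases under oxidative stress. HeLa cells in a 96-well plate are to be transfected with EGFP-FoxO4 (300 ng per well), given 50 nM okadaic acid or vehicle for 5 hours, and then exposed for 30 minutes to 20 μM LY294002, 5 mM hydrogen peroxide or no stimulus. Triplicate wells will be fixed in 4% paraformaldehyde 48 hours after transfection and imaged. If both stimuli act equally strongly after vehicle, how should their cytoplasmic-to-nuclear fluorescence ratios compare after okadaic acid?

Let's fix the direction of the readout first: nuclear entry lowers the cytoplasmic-to-nuclear ratio. After vehicle, both stimuli bring it down to the same low value. With LY294002, Akt activity falls, but PP2A must still remove the existing phosphates before FoxO4 can accumulate in the nucleus. Peroxide, by our assumption, bypasses that step.

We should ask whether 50 nM okadaic acid leaves enough PP2A active to spoil the comparison. It enters cells slowly, but it binds PP2A with subnanomolar affinity and has five hours to accumulate. To erase the difference, the remaining enzyme would have to finish nearly the whole job within 30 minutes. Substantial inhibition is much more likely, so some residual activity would narrow the gap without changing its direction.

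We might also worry that okadaic acid rounds the cells and blurs the boundary between compartments. Some rounding is plausible, but both stimulus groups get the same pretreatment, and it would have to be severe to hide a clear nuclear shift. We can see it in the images, and the unstimulated okadaic acid wells give us the appropriate baseline.

So we expect a higher ratio with LY294002 than with peroxide after okadaic acid. The LY294002 ratio should stay near that of the unstimulated okadaic acid wells, perhaps dipping a little, while the peroxide ratio should fall to about the low value it reached after vehicle.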